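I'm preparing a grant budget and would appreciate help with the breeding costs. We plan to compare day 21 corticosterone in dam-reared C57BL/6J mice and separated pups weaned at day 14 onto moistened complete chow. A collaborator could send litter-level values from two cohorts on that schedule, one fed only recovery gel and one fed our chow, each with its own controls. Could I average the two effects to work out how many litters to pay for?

Budget from the chow cohort alone. Gel lowers weight and raises day 21 corticosterone, while moistened chow leaves both near control values, so any average that includes gel will inflate your effect and buy too few litters.

Match that cohort's feeding details, then calculate about 16 × (SD/difference)² litters per group, using its difference from controls and the standard deviation of litter means. This gives 80% power at two-sided α = 0.05. Expect a small difference and a large number. If you can afford that number, request it, and otherwise choose a different primary outcome.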